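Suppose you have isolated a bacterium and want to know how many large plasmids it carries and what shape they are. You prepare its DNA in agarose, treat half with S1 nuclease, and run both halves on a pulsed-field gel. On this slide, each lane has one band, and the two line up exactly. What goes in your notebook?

Write "at least one." A circle of similar size may be sitting in the untreated well, and opening it drops it right onto the band you already had. To tell them apart, design a probe for each sequenced replicon and blot both lanes, wells and all. The trapped circle's signal travels from well to band after S1. And is the visible plasmid linear? Some circles run untreated too, so cut it once, well away from its supposed ends. A circle gives you one full-length piece, while a linear molecule gives you two shorter ones.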